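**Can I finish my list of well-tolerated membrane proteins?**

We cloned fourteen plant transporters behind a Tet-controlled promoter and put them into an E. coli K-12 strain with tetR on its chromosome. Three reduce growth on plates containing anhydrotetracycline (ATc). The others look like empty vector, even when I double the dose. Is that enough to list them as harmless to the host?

**Best answer:** Not yet. ATc may leave some repression even at high doses, keeping an inhibitor below its effective level. Transform equal amounts of every plasmid into a matched strain without TetR, and divide colonies per microgram by the empty vector's yield. Reproducible ratios below about 0.01 indicate inhibition, provided the same DNA transforms your uninduced TetR strain normally. A tenfold drop alone is unconvincing. That cutoff rests on limited mycobacterial evidence, so check it against your replicates. List a transporter as tolerated only if it also transforms and grows normally without TetR.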